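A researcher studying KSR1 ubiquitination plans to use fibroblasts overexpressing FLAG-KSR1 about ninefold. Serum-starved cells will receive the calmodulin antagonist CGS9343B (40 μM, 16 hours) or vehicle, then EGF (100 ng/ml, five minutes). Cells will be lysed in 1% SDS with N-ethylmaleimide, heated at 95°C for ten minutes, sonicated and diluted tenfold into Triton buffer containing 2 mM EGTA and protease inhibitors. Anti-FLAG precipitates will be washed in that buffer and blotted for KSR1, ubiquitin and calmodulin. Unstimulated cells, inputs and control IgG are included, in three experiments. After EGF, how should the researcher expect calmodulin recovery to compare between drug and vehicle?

Start with what calmodulin must do to appear in the precipitate. It must either remain attached to KSR1 throughout lysis or bind again afterwards. In living cells, an antagonist could plausibly reduce a calcium-dependent association after EGF, which would suggest lower recovery with drug. That association is noncovalent, however, and ten minutes at 95°C in 1% SDS unfolds both partners. The treatment is used in ubiquitination assays precisely because it strips away associated proteins while preserving covalent attachments.

Next consider rebinding after dilution. Calmodulin refolds readily, and 0.1% SDS in excess Triton is mild enough for an antibody to work. Yet calcium carried over from cells and residual medium is likely to be only tens of micromolar, against nearly 2 mM EGTA. Free calcium should then be around the nanomolar level, far below the micromolar range that loads calmodulin, and the washes maintain that condition. Any calcium-independent rebinding would reflect conditions in the tube and would carry little record of the earlier treatment.

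Ninefold overexpression does not rescue the interaction. Lysis and dilution spread a few microlitres of cell volume through a millilitre or more, lowering concentrations several hundredfold, and extra KSR1 cannot replace the missing calcium. A covalent link is also improbable, because no crosslinker is added, mammalian calmodulin has no cysteine with which to form a disulfide, and N-ethylmaleimide blocks free thiols in any case.

The researcher should therefore expect calmodulin to be undetectable, or at the control IgG background, in both drug and vehicle precipitates after EGF, with the same result in unstimulated cells. Calmodulin should still be visible in the inputs, and KSR1 should precipitate with any attached ubiquitin, because the FLAG epitope survives denaturation. This forecast is very likely to hold across all three experiments. The protocol suits the ubiquitination question, but its matching blank calmodulin lanes will say nothing about whether the drug disrupted binding inside the cells.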